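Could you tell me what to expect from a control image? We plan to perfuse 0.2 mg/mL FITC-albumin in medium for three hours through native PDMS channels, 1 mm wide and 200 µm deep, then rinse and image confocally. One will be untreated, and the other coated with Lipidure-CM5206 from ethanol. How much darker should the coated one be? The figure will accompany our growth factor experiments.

Consider what would hold that coating in place. You are depositing a polymer from a liquid that leaves the underlying network almost unswollen. Chains that can't get into a network probably form only a loose deposit on it, however well they repel protein.

That describes ethanol on PDMS, so expect two bright channels, with little or no difference. You might then blame the polymer and abandon a useful material, or dismiss the signal as background and underdose your cells.

The same Lipidure does reduce adsorption when applied at 0.5 wt% in 1:9 (v/v) ethanol/chloroform, and the effect lasts through ethanol washing and heat sterilisation. The likely reason is that swelling lets the chains lodge in the wall. Add a third channel coated this way, working in a fume hood and drying it until its mass stops falling. Image all three at identical settings, subtract background, and divide each coated signal by the untreated one. I can't promise a particular ratio, but only the third should be clearly dimmer, and that is the recipe to use for your growth factors.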